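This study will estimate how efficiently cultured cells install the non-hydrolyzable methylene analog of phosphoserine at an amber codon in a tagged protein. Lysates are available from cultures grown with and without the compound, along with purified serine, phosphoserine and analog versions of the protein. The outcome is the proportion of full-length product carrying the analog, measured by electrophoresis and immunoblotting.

The bands arise because Phos-tag in the gel slows proteins that bind it. Contrary to pKa reasoning, the analog form can lag far behind both other forms, and runs that resolve those two can blur it. We will therefore run briefly, starting with an 8% gel at 25 mA for 100–120 minutes, and let serine and phosphoserine co-migrate. After blotting the whole resolving gel, we will score the high, analog-dependent band as upper / (upper + lower). Because evidence across proteins is sparse, our standards will confirm its position.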